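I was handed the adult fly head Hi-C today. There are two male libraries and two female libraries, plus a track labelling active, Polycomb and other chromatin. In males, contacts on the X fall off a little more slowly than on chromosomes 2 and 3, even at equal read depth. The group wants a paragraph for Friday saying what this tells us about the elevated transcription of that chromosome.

Before crediting transcription, I have to remember that those autosomes lie paired while this X is alone. Losing its partner apparently lets a fibre bend more, favouring mid- and long-range contacts. Equal depth cannot undo refolding. So I'll model the X with homolog tethers, then rerun the dynamics with the copies separated and free, keeping every state label fixed. The difference in log-log slopes over 50–375 kb estimates pairing's contribution. Flexibility is only inferred, so I'll also split our measured curves by state. Flattening in silent regions would be consistent with lost pairing.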